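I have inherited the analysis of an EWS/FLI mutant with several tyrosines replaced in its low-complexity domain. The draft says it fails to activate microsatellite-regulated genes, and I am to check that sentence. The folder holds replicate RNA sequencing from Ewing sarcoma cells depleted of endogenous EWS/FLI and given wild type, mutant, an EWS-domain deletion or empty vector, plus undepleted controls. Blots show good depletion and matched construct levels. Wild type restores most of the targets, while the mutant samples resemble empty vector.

When would I distrust a dead-looking EWS mutant? I would if the verdict came from a microsatellite cut out and placed before a basal promoter. Such a mutant can still be fully active on the native promoter and partly active in the genome.

Here the measurements come from the cells' own genes. Each repeat already sits in its chromosomal surroundings, and many targets were read at once. No context was removed, so I have no reason to build reporters before interpreting the data.

I will do the ordinary rescue analysis. I will define microsatellite-associated genes that fall on depletion, then compare each construct with empty vector. I will report the fraction restored and the size and direction of the changes, using wild-type rescue as the benchmark because even that is incomplete. I will also look gene by gene for a rescued subset.

If the mutant stays within the deletion control's variation, the sentence stands as no detectable activation in this line. Any claim about transformation would need its own assay.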